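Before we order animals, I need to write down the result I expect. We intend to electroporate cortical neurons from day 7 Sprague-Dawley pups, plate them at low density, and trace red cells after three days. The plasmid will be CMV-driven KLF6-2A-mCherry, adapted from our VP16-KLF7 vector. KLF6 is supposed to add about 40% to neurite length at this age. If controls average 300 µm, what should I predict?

Simple multiplication gives 420 µm, but that carries a number from the native protein over to a redesigned one. An effect size belongs to the construct that produces it. Extending a coding sequence to include a marker may change the amount or behaviour of the product, and a sibling protein's good performance cannot tell me whether it will.

My 40% belongs to untagged KLF6, while the vector's reputation rests on VP16-KLF7. Neither describes what we would transfect. If the combination is weaker, an experiment sized for a 120 µm gain could miss the remainder, and we would think KLF6's effect irreproducible.

I could not deduce the size of this problem, but it is known that KLF6-2A-mCherry can forfeit around two thirds of the effect. That suggests something near 340 µm, easily lost in variation between cultures. The estimate rests on thin evidence, and there is no established cause that I could engineer away.

I would rather change the plan than predict a near miss. We should express wildtype KLF6 with its stop codon and no tag, and supply EGFP on its own plasmid at one part reporter to four parts KLF6. Controls get the same amount of EBFP plasmid with the same reporter. Cells carrying only EGFP should dilute the gain by under a tenth, provided that staining confirms good co-expression. For that design I will predict roughly 410 to 420 µm.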